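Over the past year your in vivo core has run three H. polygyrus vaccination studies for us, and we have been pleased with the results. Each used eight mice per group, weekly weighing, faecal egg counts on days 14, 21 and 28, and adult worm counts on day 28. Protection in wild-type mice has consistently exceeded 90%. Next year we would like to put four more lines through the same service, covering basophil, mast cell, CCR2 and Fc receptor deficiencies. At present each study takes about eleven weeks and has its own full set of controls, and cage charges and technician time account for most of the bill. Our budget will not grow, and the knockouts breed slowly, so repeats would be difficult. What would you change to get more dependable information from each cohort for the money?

I would run the lines in two blocks, each with two knockouts sharing wild-type controls. Keep vaccinated and adjuvant-only groups for every knockout, since the deficiency may alter baseline burden. That cuts sixteen groups to twelve, provided the genetic backgrounds match. With protection above 90%, four or five vaccinated wild types per block should suffice, but keep eight per knockout group and check power against your existing data.

Pilot the challenge in a few unvaccinated CCR2 knockouts, which can die with intestinal bleeding as larvae emerge on days 7 to 9, though this may vary with colony and dose. If yours are affected, sample that group and matched comparators on day 5 or 6 for larval establishment. On day 28, compare vaccinated knockouts with vaccinated wild types, with wild-type adjuvant controls confirming the challenge.

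Make day 28 worm burden the primary endpoint, reported alongside survival, and reduce egg counts to days 14 and 28. Where all four groups remain largely intact, test the genotype by vaccination interaction in a negative binomial model, including block. If breeding is limiting, use smaller balanced batches of both sexes, each with concurrent controls.

Spend some of the savings on closer observation. Check weight, pallor and stool colour daily on days 5 to 12, spanning larval emergence from the gut wall, and agree beforehand on humane endpoints and what to collect from any mouse culled early. Take serum before challenge to distinguish failed priming from failed effector function.

Finally, get more from each necropsy. Count granulomas, photograph the opened intestine, measure haematocrit, and bank serum, fixed and frozen duodenum, and tissue for confirming genotype. Have technicians record anything unusual against the mouse ID. This adds minutes, and can explain a surprising result without another eleven weeks.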